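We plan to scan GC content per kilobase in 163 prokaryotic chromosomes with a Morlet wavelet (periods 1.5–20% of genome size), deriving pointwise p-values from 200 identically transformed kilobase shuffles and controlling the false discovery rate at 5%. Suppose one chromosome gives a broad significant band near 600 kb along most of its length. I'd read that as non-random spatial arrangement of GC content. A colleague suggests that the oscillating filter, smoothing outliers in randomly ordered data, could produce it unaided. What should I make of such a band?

I can see why the colleague worries, because a Morlet filter turns even a single spike into a short train of ripples, and filtered noise often looks rhythmic. But each shuffle contains the same kilobase values, outliers included, and passes through the same filter. Whatever ringing or edge effect arises from randomly ordered data is therefore already in the null distribution.

Could a lucky outlier still do it? At a 600 kb period, the wavelet pools many hundreds of bins, so one extreme bin contributes little, and its influence is local. Chance patches will occur, but one covering most of a chromosome and surviving false discovery control is unlikely. With 200 shuffles, the smallest p-value is about 0.005, so a standard Benjamini–Hochberg correction needs roughly a tenth of the tested map at that floor, or more at slightly larger values, before anything passes. That works against stray detections.

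I also wonder what beating this null establishes. Shuffling destroys all ordering, including ordinary similarity between neighbouring kilobases. Operons, acquired islands and broad compositional domains can therefore raise long-period power without any regular repeat. That would matter for a claim of a true 600 kb cycle, but all of these are themselves non-random arrangements.

So I would read the band as you do, as evidence that GC content is non-randomly arranged, with more variation at around 600 kb than random ordering produces. The filter alone doesn't explain it. Only if you went on to claim a specific periodicity would you need a null that preserves local correlation, such as block shuffles.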